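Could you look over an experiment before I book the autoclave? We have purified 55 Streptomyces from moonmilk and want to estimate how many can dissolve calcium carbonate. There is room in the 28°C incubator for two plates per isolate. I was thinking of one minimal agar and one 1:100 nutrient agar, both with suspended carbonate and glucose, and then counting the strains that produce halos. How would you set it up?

Leave the sugar out of your main plate, making it minimal agar with 2 g/l CaCO₃. Glucose helps on dilute nutrient agar, yet it can block halos on minimal medium, so your proposed pair could overlook most of your dissolvers. Spend the second slot on the identical minimal recipe plus 5 g/l glucose, which catches sugar-dependent strains and shows whether suppression occurs in your collection. Run all 55 on both for four weeks, with a few blanks, and keep separate growth and halo scores. Report each medium's positive fraction, and give the fraction clearing either as a lower bound.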